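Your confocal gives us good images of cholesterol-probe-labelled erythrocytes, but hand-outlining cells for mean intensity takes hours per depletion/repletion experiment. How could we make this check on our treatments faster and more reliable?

I'd automate the outlining with Cellpose, then batch-measure domain number and position as well as intensity in Fiji or CellProfiler. Repletion can restore cholesterol content while the cholesterol-enriched domains at the rim stay missing, so mean intensity could pass incompletely recovered cells. Red cells segment well, and your existing hand outlines give you a ready-made validation set.

- Segment on transmitted light or a separate label, such as far-red anti-glycophorin A titrated to avoid agglutination. Using the cholesterol channel would miss the dimmest cells and underestimate depletion.
- Start with the standard Cellpose model and a diameter equivalent to about 8 µm for human cells. Plate sparsely and exclude overlapping cells and those touching the image edge, but keep shape filters loose because the treatments can change morphology.
- Measure background-subtracted mean intensity per cell. For equatorial sections, use a ring about 0.5 µm wide at the membrane, so the dark interior doesn't dilute the signal.
- Count domains per cell face with a spot detector, scoring rim and centre separately. Use live cells and a D4-type probe, since filipin distorts them.
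- Fix the staining time, temperature, spreading time, cell concentration, laser power, gain and focal height, setting exposure on the brightest sample. Focus in transmitted light to limit bleaching.
- Collect a few hundred cells over at least five fields per condition, with unstained and untreated controls each time. Report each sample's median relative to that day's untreated cells, and count donors or independent preparations as replicates.

Compare the automated and manual results on about ten images spanning all treatments, then lock the settings. Save outline overlays with each run so you can spot failures in a minute or two.

For average intensity, flow cytometry is faster still, giving 10,000 cells in under a minute, but it can't locate domains. Keep the confocal for checking shape and domain recovery.

Also check one depletion and repletion series against an enzymatic cholesterol assay on lipid extracts. Probe brightness isn't necessarily proportional to content, and D4-type probes in particular can lose most of their binding after modest depletion. Domain recovery may depend on your regimen, so call repletion complete only when content, domain counts and the fraction at the rim all fall within the variation of untreated replicates.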